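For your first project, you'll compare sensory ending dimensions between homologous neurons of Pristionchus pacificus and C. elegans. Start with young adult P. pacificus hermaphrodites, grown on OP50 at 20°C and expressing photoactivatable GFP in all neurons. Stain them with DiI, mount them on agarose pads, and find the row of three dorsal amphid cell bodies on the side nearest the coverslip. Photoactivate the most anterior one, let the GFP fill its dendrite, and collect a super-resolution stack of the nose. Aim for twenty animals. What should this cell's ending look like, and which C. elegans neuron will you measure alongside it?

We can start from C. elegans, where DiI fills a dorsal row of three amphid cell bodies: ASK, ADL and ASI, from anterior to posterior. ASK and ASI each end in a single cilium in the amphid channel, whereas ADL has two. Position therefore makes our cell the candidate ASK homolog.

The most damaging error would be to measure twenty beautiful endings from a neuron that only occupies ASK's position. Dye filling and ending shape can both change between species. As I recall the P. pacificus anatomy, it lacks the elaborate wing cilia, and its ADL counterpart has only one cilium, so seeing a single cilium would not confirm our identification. What could identify the row without relying on dye or cilia? ADL has a distinctive axon, which skips the amphid commissure, enters the nerve ring from the side and branches. If the C. elegans order holds, that axon must belong to the middle cell. Photoactivating the middle and posterior cells in separate animals would show us which one owns it.

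The outcome can't be worked out from these facts, but it has been found experimentally in P. pacificus, though the evidence is limited: ADL is the posterior cell, ASK probably the middle one, and the anterior cell is the likely ADF, which takes up DiI in this species and has two cilia on a bulbous base.

We should trace those axons in a few worms at the start, to see that our row matches. The ADF assignment is less secure than the ADL one, because it leans on the shape of the ending, and we should say so when comparing dimensions. I expect a pair of cilia, possibly bundled, rising from a swollen base, and would measure C. elegans ADF alongside them.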